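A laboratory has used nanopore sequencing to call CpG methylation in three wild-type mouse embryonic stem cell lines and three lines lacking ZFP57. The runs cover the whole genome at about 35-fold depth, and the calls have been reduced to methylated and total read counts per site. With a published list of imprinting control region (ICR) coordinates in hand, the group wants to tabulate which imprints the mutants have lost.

A table built only from CpGs inside the listed coordinates could show an erased imprint as barely affected or unmeasurable. Published intervals can split or truncate the real differentially methylated region, whichever instrument reads it, so most of the informative sites may be discarded.

Before scoring, plot every covered CpG at each locus, including gaps between intervals and 1–2 kb on either side. Look for runs near 50% methylation in wild type that fall severely in the mutant replicates. Merge intervals when such a run bridges them, and move an edge to the last CpG of an adjoining run. Stop where the pattern or coverage stops, since fixed padding can add nonimprinted DNA.

Apply the same boundaries to all six lines. Calculate 100 × methylated reads / total reads per CpG, and average all sites adequately covered in every line. Report scores and CpG counts for both the original and revised intervals. Most should need no change. Because boundaries chosen from these samples can exaggerate loss, confirm important revisions in independent lines or with reads phased by parental allele.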